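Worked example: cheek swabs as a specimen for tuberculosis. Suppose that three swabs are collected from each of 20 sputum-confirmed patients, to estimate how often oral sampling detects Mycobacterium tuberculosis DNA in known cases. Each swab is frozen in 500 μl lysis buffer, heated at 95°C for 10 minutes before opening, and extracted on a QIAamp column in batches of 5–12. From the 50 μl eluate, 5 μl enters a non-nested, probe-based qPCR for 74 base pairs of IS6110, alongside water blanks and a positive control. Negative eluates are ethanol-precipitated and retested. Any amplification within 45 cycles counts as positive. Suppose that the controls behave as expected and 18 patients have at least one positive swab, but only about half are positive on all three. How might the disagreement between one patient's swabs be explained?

I picture a bacillus coughed up from the lung and landing on a cheek. It is probably just passing through, perhaps in a clump, while saliva washes it away over minutes to hours. One swab catches it and the next misses. Lysis buffer and heating kill it, but I only need 74 intact bases, which should readily survive freezing and ten minutes at 95°C. Its waxy wall may not open fully, though, and some released DNA stays on the column.

Each recovered fragment then has a one-in-ten chance of entering the first PCR. With ten separate targets in the eluate, I would miss roughly a third of the time. Multiple IS6110 copies help, as does precipitation, although a tiny pellet can be lost.

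Could the molecule instead have arrived from a neighbouring tube? Retesting adds handling, and water blanks only check the steps they pass through. But explaining this much disagreement would take contamination of roughly eight or more swabs while the blanks stayed clean. With a non-nested probe assay and patients known to be shedding bacilli, I think that unlikely, though blank swabs carried through extraction and precipitation would help exclude an occasional event.

I would explain the disagreement as sparse, patchy bacilli plus chance losses near the detection limit. If each swab had a 75–80% chance of detection, all three would be positive in about 42–51% of patients, and differences in shedding could explain the two missed entirely. I would expect discordant patients to show later amplification and more positives only after precipitation. The 90% detection rate applies to three swabs together, and one swab would detect fewer.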